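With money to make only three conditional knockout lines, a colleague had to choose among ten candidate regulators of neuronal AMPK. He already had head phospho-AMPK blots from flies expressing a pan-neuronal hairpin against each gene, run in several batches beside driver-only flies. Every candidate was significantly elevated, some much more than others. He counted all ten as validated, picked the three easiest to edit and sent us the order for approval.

Hold the order, because the shortlist may contain no real regulators. A neuronally driven hairpin can raise this readout roughly two- to threefold with no fly target at all. Significance against driver-only flies therefore validates nothing gene-specific, and a screen in which everything scores hints at a shared cause. Retesting with second hairpins could reproduce it.

First repeat the candidates beside the same driver expressing a GFP hairpin, matched in background, vector, hairpin type and insertion site. Add two or three driven hairpins against unrelated genes, plus driver-only and undriven flies. Use common rearing and gels, measuring phospho-AMPK, total AMPK and a loading control.

Rank genes by normalized candidate signal divided by GFP-hairpin signal, with direct tests and confidence intervals. If the GFP hairpin doubled the driver-only level, an apparent 2.2-fold hit would shrink to 1.1-fold. The artifact is not widely characterized, so let these controls set the cutoff. Spend the money on candidates clearly above their spread, even if fewer than three qualify. The others remain unresolved.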